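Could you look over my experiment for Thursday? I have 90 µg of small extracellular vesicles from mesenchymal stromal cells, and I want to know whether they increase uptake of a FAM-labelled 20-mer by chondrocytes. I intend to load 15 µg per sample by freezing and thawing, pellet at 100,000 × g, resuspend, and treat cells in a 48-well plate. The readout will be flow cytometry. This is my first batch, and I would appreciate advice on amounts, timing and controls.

The most important change is to drop the spin after loading. At 15 µg, a single ultracentrifugation can take away almost all the vesicle-associated fluorescence, and a useful carrier would then look inert. Poor pellet recovery is the likely reason, though cargo may also leak. Leave the unloaded oligo in and measure what it contributes.

1. Combine 15 µg of vesicles with 1 nmol of oligo in 20 µL of DMEM. The small volume matters because loading rises with oligo concentration up to this 50 µM.
2. Freeze in liquid nitrogen, keep at −80 °C for 10 minutes, thaw at 25 °C, and shake at 700 rpm for 10 minutes. Do three rounds.
3. Transfer everything to about 100,000 chondrocytes, in a final 250 µL of medium containing vesicle-depleted serum.
4. Give comparison wells 1 nmol of oligo in the same buffer with no vesicles. Both treatments are then 1 nmol ÷ 250 µL = 4 µM. Match the full input, since most of it probably never loads. Add untreated wells and a lipofection positive control.
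5. Incubate for 4 hours, wash and harvest the cells, and run the cytometer.
6. Subtract the free-oligo fluorescence from the fluorescence with vesicles, and give the percentage of positive cells as well.

Use a spare prep to confirm loading on 4 µm aldehyde/sulfate latex beads, washed at low speed. Beads given only oligo should stay dark. Evidence for the spin loss comes from one laboratory, so you can test it by comparing bead fluorescence before and after pelleting.

Expect a modest gain, and titrate toward 50 µg if it is hard to resolve. A gain does not establish encapsulation or arrival in the cytosol. If your chondrocytes readily take up the oligo alone, you will need purification, with a larger prep and verified recovery.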